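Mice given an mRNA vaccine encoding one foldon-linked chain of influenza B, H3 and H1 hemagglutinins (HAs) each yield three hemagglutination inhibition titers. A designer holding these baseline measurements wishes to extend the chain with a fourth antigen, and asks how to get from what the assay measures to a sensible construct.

Each titer arises from antibodies recognizing a folded HA, so it reflects how that HA is presented within the chain. If foldons made the domains independent, order would be irrelevant. Yet an upstream domain can depress titers against B, and sometimes its neighbor, even with flanking foldons and long linkers. Only one position has no antigen upstream. Therefore, put B HA immediately after the signal peptide, keep the foldons, and append the newcomer at the C-terminus. The premise has only narrow support in mice, so compare all three titers against the original fusion.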